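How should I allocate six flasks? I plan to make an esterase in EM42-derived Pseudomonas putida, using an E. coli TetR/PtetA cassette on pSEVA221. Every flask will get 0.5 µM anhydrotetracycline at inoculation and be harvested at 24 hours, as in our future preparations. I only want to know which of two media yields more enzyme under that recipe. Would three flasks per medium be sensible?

Yes, though a switch borrowed from another host does make one pause. A supposedly silent state can remain active and spoil any comparison that uses it as zero. This cassette can be almost fully on without inducer in your strain. Labs get mixed results with Tet designs, so check the exact construct in any project that depends on its being off.

Your question doesn't depend on that. Every flask is induced, and enzyme counts towards the harvest whether or not the inducer caused its production.

Grow three independent starter cultures, split each between the two media at equal starting density, and compare activity per millilitre within each pair at 24 hours.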